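A tap that repeatedly turns Legiolert test wells brown looks like a stronghold of Legionella that disinfection cannot reach. That reading can be wrong, because other bacteria give the same color, and only a species-specific test distinguishes them. A persisting signal need not come from the source that a treatment was aimed at.

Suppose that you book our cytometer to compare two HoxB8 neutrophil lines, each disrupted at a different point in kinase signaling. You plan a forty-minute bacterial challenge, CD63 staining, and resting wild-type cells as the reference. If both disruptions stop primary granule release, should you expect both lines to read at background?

Here too, one signal is being assigned to one source, so any other contributor will resemble failed suppression. CD63 is your brown well, and other vesicles carrying it are the probable counterpart of the other bacteria. A fully blocked line could be reported as partly active.

Do not count on background readings. CD63 positivity can merely halve when myeloperoxidase release falls to baseline, whereas with another pathway disrupted the two agree. That size rests on little evidence and is no correction factor. Kinase disruption can also reduce resting CD63, a complication that the water test wouldn't suggest.

Please bring resting and stimulated samples of every line, with a viability dye. Before staining, chill and spin them, and store the supernatants with protease inhibitors at −80°C. Measure myeloperoxidase by ELISA, subtract each line's resting value, and compare the lines on that increase.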